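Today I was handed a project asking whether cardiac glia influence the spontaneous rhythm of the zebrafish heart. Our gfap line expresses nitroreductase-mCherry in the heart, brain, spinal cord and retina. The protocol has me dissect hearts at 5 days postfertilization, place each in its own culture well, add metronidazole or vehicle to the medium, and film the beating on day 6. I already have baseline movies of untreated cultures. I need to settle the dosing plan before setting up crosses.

I should add the metronidazole to the medium, just as the protocol says.

The driver did make me pause. If I bathed intact gfap larvae, the drug would reach glia in the central nervous system as well as the heart, and an altered rhythm could come from either injury. For that experiment, I would inject into the caudal vein, which drains to the heart. That route can deplete cardiac cells while leaving no detectable change in the retina.

Here, however, the hearts come out before they meet any drug. The wells contain no brain, spinal cord or retina, so expression in those tissues cannot lead to damage that affects my recordings. Dissection has already confined the treatment to the organ I care about.

I will assign hearts randomly to drug or matched vehicle and include drug-treated hearts without the transgene to check for direct toxicity. On day 6, I will confirm depletion from background-subtracted mCherry and compare rhythms at the same temperature. My conclusions will apply to isolated hearts.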